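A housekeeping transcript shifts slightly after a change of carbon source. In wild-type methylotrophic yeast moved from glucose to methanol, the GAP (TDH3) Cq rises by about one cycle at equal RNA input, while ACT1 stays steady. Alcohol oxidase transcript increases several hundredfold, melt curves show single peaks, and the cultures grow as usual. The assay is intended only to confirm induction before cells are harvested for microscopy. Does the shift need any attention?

No, the shift needs no attention, and you can go ahead and harvest. GAP encodes a glycolytic enzyme, and its expression commonly falls somewhat when cells move from glucose to methanol. One cycle is roughly a twofold decrease, which fits that normal response. Steady ACT1 at equal RNA input also argues against a problem with RNA quality or reverse transcription.

Normalise to ACT1. Using GAP would inflate the apparent induction about twofold, although a several hundredfold rise in alcohol oxidase confirms induction with either reference. There is no need to repeat the run or validate more reference genes for this purpose.

If you are imaging peroxisomes, remember that the transcript rises before the organelles fully enlarge, so choose the harvest time for the stage you want to see.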